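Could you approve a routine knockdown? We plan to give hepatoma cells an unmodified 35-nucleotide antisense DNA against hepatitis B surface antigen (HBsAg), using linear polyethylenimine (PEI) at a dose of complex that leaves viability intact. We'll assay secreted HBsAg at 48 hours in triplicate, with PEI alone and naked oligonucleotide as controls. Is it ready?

Toxicity is the usual objection to PEI, but your dose takes care of that. My concern is that only the test wells receive an assembled particle. When controls lack the delivered object, the consequences of its mere presence look specific. In prime editing, just directing the DNA-nicking enzyme to a reporter gene can lower its protein without writing an edit.

Your particle could likewise inflate the apparent knockdown. With branched PEI, non-targeting DNA of this length roughly halves secreted HBsAg in healthy cells, although neither ingredient does so alone. Linear PEI is untested, so you need to check.

Add a non-targeting, single-stranded 35-mer complex with identical backbone, dose and PEI-to-DNA mass ratio. Calculate knockdown against those wells, and report both groups relative to untreated cells. Ideally, repeat the pair with a non-PEI carrier, where true antisense activity should persist.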